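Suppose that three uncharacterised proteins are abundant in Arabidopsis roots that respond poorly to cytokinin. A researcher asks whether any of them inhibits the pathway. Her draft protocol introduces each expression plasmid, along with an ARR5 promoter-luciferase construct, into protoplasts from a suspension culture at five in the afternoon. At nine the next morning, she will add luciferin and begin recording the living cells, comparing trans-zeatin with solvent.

A specialist would notice the sixteen hours between transfection and recording. Over that interval basal light climbs and most induction is masked, presumably by accumulated luciferase. The cells still respond at the transcript level, but the reporter shows little of it, and luciferin equilibration is no dependable cure. Recording should begin after about six hours.

The plasmid mix also lacks a B-type response regulator. With reporter alone, hormone may add less than ten percent to the integrated light. Co-expressing ARR2 raises the hormone-specific signal by roughly an order of magnitude, making its loss measurable.

Because these conditions derive from a single dark-grown culture, she should first try starts between six and eight hours and 0.5–2 µg ARR2 plasmid, seeking the best response relative to scatter.

The standard run uses four to six replicate transfections at about 25 °C. Each gives about 200,000 protoplasts 3 µg reporter, 1 µg ARR2 and 1–2 µg candidate, with total DNA held constant. The controls are reporter alone, ARR2 without candidate, candidates without ARR2, and ARR2 with either wild-type or non-phosphorylatable ARR22. Only the wild-type form should block induction.

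At hour six, she divides each sample between two wells, adds D-luciferin to 200 µM and records at five-minute intervals. At hour seven, one well receives trans-zeatin to 1 µM and the other receives solvent. Recording ends at hour seventeen.

The area under the curve (AUC) before treatment measures basal activity. Later readings give S = AUC(zeatin) − AUC(mock), and inhibition equals 1 − S(ARR2 plus candidate)/S(ARR2). Dividing total light instead would understate the effect.

Finally, she confirms protein expression and normalises to co-transfected GFP if transfection is uneven. Hits are tested against constitutively active ARR2 D80E, which should bypass upstream phosphorelay inhibitors. Sensitivity to weak inhibitors is uncertain, and excess ARR2 might conceal them, so an ARR22 dose series should precede any negative conclusion.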